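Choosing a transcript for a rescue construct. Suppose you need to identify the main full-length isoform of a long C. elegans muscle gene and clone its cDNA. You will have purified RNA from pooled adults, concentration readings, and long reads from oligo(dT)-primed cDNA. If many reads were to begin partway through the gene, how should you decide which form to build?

Start with RNA from worms that were chilled in RNAlater on dry ice and bead-milled in RLT buffer, with no heated digestion. Your choice of construct depends on this. Heating C. elegans in detergent and proteinase K before shearing degrades the RNA, and cDNA primed from the tail of a broken transcript lacks its 5′ end. Such reads can pass for a shorter isoform. Good concentration readings offer no reassurance, since digested and undigested worms yield similar amounts.

If your worms were digested, extract fresh ones. Place them in 30 µL of RNAlater in a precooled 2 mL tube with a 5 mm steel bead. Wait 15 minutes on dry ice, then 2 minutes at room temperature. Mill in 600 µL of RLT for 4 minutes at 50 Hz, clear by centrifugation, add one volume of 70% ethanol to the supernatant, and purify on an RNeasy Mini column.

Sequence pools with an RNA Quality Number of at least 8, and base the construct on the predominant complete isoform in those reads.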